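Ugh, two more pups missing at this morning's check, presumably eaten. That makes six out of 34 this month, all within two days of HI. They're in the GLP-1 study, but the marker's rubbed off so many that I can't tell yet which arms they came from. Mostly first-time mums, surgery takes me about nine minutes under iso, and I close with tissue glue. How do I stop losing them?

My best bet is that inexperienced dams are removing pups that come back cold, weak or smelling strange. Some may have died first, possibly from the drug, so I'd tackle both recovery and mothering.

- Make the return easier. Recover pups at a nest temperature of about 34°C until pink and moving, clean off blood, rub them with home bedding and return them together. Leave a couple with the dam meanwhile. Use proven mothers where possible, and avoid cage changes from two days before until three days after.
- Catch poor feeding. Check at two to four hours, that evening and then twice daily, with daily weights. Give pups that are falling behind warmth and fluids or milk replacer as agreed with your vet, with clear humane endpoints.
- Check blood glucose. Semaglutide, and possibly other agonists, can cause prolonged hypoglycaemia in injured pups, which may kill them or worsen injury. Test HI pups in each arm before dosing and at 30 minutes, 2 hours and 24 hours. If it falls, give oral glucose, starting at 2 mg/g, and recheck.
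- Check the wounds. Dams pick at raised glue, so use a thin film and let it dry fully. If you see chewing, try a fine buried suture.
- Look at the insult. Nine minutes of iso is unlikely to be the main problem, but confirm chamber oxygen and temperature, since slight overheating worsens injury.

Those early checks should separate the causes. Scattered, healthy pups or losses clustered in one litter point to the dam, nibbled incisions to the closure, and weight loss or seizures to injury severity or low glucose. Missing shams would argue against HI itself. If losses continue, foster to a proven dam for rejection, or pilot shorter hypoxia for sick pups with normal glucose. Tell the vet now, and check six of 34 (18%) against your permitted mortality.

Switch to paw tattoos before dosing, and re-mark identifiable survivors today. Sex, weights and dosing records may identify the missing pups by elimination, but record uncertain ones as unknown. This matters because GLP-1 agonists can also reduce feeding and hydration, and losing the worst treated pups would make the drug look protective. If losses or low glucose cluster in that arm, pilot a lower dose, with glucose support as needed, before the next cohort.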